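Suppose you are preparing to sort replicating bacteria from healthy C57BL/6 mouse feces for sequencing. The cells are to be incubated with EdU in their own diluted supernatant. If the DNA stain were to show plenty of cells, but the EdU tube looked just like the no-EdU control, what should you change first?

Change the incubation medium. Supernatant alone gives essentially no EdU labeling of these bacteria, so a blank result is expected even with good reagents. Blending it 1:1 with reduced BHI containing hemin gives a sortable population, with labeling close to that in pure broth. Some taxa may still replicate without labeling, so do not read absence as dormancy. Repeat with fresh cells in the blend, using 20 µM EdU anaerobically for three hours at 37°C alongside no-EdU controls, and assess the sorted cells against the whole incubated community.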